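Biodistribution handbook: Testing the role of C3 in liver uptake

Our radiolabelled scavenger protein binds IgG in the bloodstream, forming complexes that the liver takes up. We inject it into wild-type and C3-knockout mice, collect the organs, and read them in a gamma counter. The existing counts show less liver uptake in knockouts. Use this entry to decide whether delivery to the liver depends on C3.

Liver counts arise from two successive events: the protein forms complexes with the mouse's IgG, and the liver captures them. Lifelong C3 deficiency could affect either, because it can change the antibody pool. Poor complex formation can therefore mimic a missing uptake mechanism. Adjusting for total IgG will not separate the two, since subclass also matters.

1. Plan eight groups, crossing genotype, active protein or a labelled control unable to bind IgG, and supplementation or none. The labelled control replaces vehicle, which would give no counts. Favour the four supplemented groups when animals are limited.
2. Collect baseline serum for total IgG and subclasses, because rescue alone cannot demonstrate an antibody abnormality.
3. **Preload both genotypes, controls included, from one batch of polyclonal IgG.** This matters most, because it gives them a common binding partner. Try 1 mg of human IgG intraperitoneally about a day beforehand. This amount is borrowed from limited work on protein A, so verify in a pilot that it supports uptake. Monoclonal replacements risk fatal reactions.
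4. Inject equal doses from one labelled preparation of each protein, so that preparation differences cannot imitate a genotype effect.
5. Collect organs when a pilot time course shows that uptake has levelled off, since early samples mainly reflect speed. Confirm serum IgG to catch failed injections.
6. Calculate specific uptake as the percentage of injected dose in the liver minus the mean control percentage for that genotype and IgG condition. Report the genotype difference with its confidence interval, and check that IgG leaves control uptake unchanged.
7. Test acute complement depletion in wild-types to bypass developmental effects, and a downstream complement-receptor knockout for independent evidence.

A difference that survives preloading favours direct C3 involvement. One that disappears means C3 is not required in this setting. Because supplementation may obscure a partial role, repeat at a submaximal protein dose when that matters.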